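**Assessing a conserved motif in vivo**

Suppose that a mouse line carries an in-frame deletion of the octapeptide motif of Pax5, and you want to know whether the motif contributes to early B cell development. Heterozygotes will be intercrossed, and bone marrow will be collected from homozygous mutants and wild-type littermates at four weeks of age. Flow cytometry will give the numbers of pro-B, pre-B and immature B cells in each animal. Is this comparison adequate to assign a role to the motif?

It is adequate. Comparing homozygotes with wild type becomes misleading when a deletion changes the amount of protein along with its structure. Homozygous Pax5 deletions that remove the C-terminal CRD1 domain do this, raising the protein about two- to threefold in mouse pro-B cells. Placing such an allele over a null brings the level nearer normal and worsens the defect, so those alleles should be studied at both doses.

The deletion here removes the octapeptide, and this leaves the Pax5 level unchanged. Homozygotes and wild-type animals are already matched for dose, and a null line would add breeding without answering anything further about the question posed.

Intercross the heterozygotes, expecting one quarter homozygous mutants and one quarter wild types. Process littermates together, collect the same bones from each, and apply the same gates throughout. Convert the frequency of each population to an absolute number using the total marrow cell count. Compare the two genotypes across several litters, and read any reproducible difference as the effect of losing the octapeptide.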